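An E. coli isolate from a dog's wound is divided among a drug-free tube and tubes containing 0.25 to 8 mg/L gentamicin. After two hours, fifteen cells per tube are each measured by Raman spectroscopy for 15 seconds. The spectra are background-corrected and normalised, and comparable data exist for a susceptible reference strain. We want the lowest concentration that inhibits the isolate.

Retain one difference per cell, dᵢ = xᵢ − mean(same-strain, same-day controls), and classify these before combining anything. To see why, write

xᵢ = b + sᵢv + εᵢ,

where b is the untreated spectrum, v is the nucleic-acid-versus-protein signature, and εᵢ is noise. Near the inhibitory threshold, sᵢ can be +1, −1 or 0, with probabilities p, q and 1 − p − q.

Subtraction removes b. The expected difference is then (p − q)v, although the responding fraction is p + q. If p = q = 0.3, most cells respond and the mean signal vanishes.

A linear score w·d places the responders at +w·v and −w·v, on either side of zero, so no single threshold captures both. Distances do distinguish the three groups. Hence we train a support vector machine with K = exp(−γ‖d−d′‖²) on untreated versus inhibited reference differences.

Its share of "effect" calls should track p + q, which is roughly one half near the minimum inhibitory concentration. The dose where the majority flips is therefore our estimate. This model is idealised and lightly tested, so verify the estimate by broth dilution.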